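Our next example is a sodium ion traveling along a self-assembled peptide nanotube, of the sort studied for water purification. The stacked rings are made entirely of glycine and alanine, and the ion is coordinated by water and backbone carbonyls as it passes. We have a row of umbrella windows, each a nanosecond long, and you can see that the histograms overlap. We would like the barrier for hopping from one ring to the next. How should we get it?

Combine the equilibrated parts of all the windows in one WHAM calculation, and measure from well to peak. Check convergence by comparing time blocks.

Backbone binding sometimes demands more. When a coordinating residue has a side chain that rarely changes rotamer, short windows sample its states in the wrong proportions, and you need a restrained map for each. But look at our ingredients. Glycine has only hydrogen there, and alanine has a methyl group whose three orientations are equivalent. Neither has distinct side-chain rotamers, so the ordinary profile is the right one.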